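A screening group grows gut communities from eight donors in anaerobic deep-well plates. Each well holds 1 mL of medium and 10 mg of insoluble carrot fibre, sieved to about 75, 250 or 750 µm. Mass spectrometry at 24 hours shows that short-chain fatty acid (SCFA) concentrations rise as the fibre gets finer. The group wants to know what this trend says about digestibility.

Start from what enters a well: food, and a solid that may offer attachment sites or separate niches. As a rough description,

SCFA = donor baseline + feeding contribution + physical contribution.

Choosing a finer fraction can increase both contributions, so the trend cannot measure digestibility alone.

Inert beads isolate the last term, but that term only shows when there is something to ferment. Bead wells and their particle-free partners therefore need identical dissolved carbon. Plenty of sugar need not erase it. Even with 5% glucose for 24 hours, expect modest steps upward from no beads to coarse to fine.

The plate layout follows. Cross the three diameters with 0, 10, 50 and 250 mg of washed beads for every donor, in 5% glucose and at a level giving fibre-like yields. Fit SCFA ~ bead size + bead mass + (1 | donor). Then compare size gaps for beads and fibre at similar area, calculated as 6 × mass / (density × diameter).

This comparison is approximate and unvalidated. Laboratories also disagree about the bead effect, so verify that yours grows with mass and falls with diameter.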